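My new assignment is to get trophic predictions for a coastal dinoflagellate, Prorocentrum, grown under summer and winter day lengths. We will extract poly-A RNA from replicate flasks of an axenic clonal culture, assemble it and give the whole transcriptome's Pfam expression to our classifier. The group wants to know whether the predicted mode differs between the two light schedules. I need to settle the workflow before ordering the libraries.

My first thought is to ask where a reference database could influence the answer. In mixed coastal plankton it decides which transcripts count as belonging to each species, and for some dinoflagellates that choice determines whether a seasonal switch is predicted at all. With a seawater sample, I would bin against two references and check the calls against pathway expression.

These flasks contain one clone and no other organism, and I am using the whole transcriptome. No taxonomic search selects the transcripts that reach the classifier. There is therefore no binning to repeat, and adding it would only discard genuine transcripts that lack a close match.

The ordinary workflow will do. I will build one assembly, annotate its Pfams and quantify each flask in the units the model expects. Then I will retain the model's features, set missing ones to zero, apply its training scaler and confirm that each profile has enough expressed families.

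I will order the libraries as planned, classify each replicate once and report the predicted modes for the two day lengths.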